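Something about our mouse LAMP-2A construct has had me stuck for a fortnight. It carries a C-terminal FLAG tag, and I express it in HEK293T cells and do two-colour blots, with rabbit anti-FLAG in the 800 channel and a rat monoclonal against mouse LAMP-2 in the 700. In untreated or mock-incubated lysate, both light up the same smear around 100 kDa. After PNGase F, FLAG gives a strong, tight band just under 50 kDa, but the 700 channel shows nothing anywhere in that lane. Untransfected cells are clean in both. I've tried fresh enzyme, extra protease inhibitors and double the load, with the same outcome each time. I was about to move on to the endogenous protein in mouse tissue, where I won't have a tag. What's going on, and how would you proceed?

Your rat monoclonal most likely needs an N-glycan to bind, either directly or because PNGase F converts a glycosylated asparagine in its epitope to aspartate. Check whether it is GL2A7, which tends to lose its mouse LAMP-2 signal after PNGase F. That may not hold in every lab, so confirm it through your controls. The strong FLAG band shows that the protein is intact and transferred, and the mock clears the incubation conditions, provided it had the same DTT and heating. More enzyme or lysate won't help.

1. If your mock skipped denaturation, run a matched one. Should that also lose signal, try digesting without DTT.

2. Otherwise, get a rabbit antibody against the mouse LAMP-2A cytoplasmic tail, which is unglycosylated. It also distinguishes 2A from 2B and 2C, which luminal antibodies cannot. For total LAMP-2, choose one raised against a luminal peptide or bacterially expressed fragment.

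3. Validate it on your mock and digested lysates, with FLAG on a duplicate blot since both are rabbit. A C-terminal tag can mask the tail epitope, so try untagged construct or mouse liver before rejecting it.

4. In tissue, start with 20 to 30 µg, with and without PNGase F, and expect roughly 40 to 50 kDa after digestion with the new antibody. Include knockout tissue if available.

Keep the rat antibody for undigested samples, remembering that its signal could vary with glycosylation as well as abundance.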